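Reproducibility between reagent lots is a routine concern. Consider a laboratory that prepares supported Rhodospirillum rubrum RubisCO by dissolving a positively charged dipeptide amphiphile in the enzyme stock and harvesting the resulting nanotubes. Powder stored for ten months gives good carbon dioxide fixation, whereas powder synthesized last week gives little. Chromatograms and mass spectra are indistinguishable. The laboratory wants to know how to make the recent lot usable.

Chemical analysis cannot settle this question, because identical molecules may differ in their state of assembly. Nanotubes sometimes develop in stored powder, leaving less free amphiphile to inhibit RubisCO. The tubes themselves are largely harmless. Resynthesis would therefore probably reproduce the failure, and aging is too erratic to rely on.

Since this behavior is documented for few compounds, first inspect both lots by electron microscopy. Measure activity without peptide, with just-dissolved peptide, and with the same concentration of purified tubes.

If free amphiphile is responsible, bring both lots to the same state before they encounter enzyme. Each is dissolved at 10–20 mM, sonicated briefly, and held at room temperature for three days. An hour at about 400,000 g and 4 °C separates the tubes from the inhibitory supernatant, which is discarded. Only after resuspension in clean buffer is RubisCO added. Allow 16–20 hours at 4 °C for binding, pellet again, and express total pellet activity as a fraction of a matched soluble control. The lots should now agree much more closely.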